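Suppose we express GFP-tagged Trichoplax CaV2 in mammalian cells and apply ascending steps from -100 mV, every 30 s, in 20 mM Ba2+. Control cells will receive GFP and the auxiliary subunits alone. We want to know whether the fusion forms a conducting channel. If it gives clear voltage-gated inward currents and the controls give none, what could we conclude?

**Best answer:** Native channels are the usual objection, and your blank controls would dispose of it. Less obviously, you are stimulating one preparation over and over, and a response that fades with use leaves the later readings too low.

Expect that here. For reasons still unknown, Ba2+ currents through Trichoplax CaV2 fade across pulses despite rests as long as 60 s at -100 mV. People who need an accurate current-voltage curve prevent this with 50 ms at -200 mV just before each step.

To mislead you, however, the fading would have to touch something your conclusion rests on, such as an amplitude or a midpoint. Yours rests on a current being present, and shrinkage can't produce current from a channel that doesn't conduct. Run the plain steps as planned. That result would show that the fusion reaches the surface and forms a working channel.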